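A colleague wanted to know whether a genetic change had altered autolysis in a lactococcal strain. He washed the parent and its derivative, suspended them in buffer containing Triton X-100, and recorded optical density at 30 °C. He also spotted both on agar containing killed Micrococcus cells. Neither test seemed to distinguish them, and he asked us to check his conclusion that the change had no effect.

Both tests could have missed a real effect. Triton makes membranes permeable and can abolish differences that depend on them, while halos mainly report wall-degrading activity. Merely leaving out the detergent often gives too little lysis at 30 °C. He needs to vary temperature and detergent together, treating detergent-free buffer at 37 °C as a main comparison. We recommended these steps.

1. Grow three or more independent cultures of each strain to an OD600 near 0.6.
2. Centrifuge at 5,000 × g for 15 minutes at 4 °C. Wash once with 50 mM potassium phosphate, pH 7.0, and resuspend in that buffer to an OD600 near 0.7.
3. Distribute each suspension between a 30 °C plate and a 37 °C plate, with plain wells and 0.05% Triton wells on both. If room is tight, sacrifice extras such as heat-killed controls and protect the 37 °C pair.
4. Measure OD600 at 15-minute intervals, continuing longer if the suspensions have hardly cleared.
5. Subtract blanks and calculate percentage lysis as 100 × (1 − ODt/OD0), where OD0 is the starting reading and ODt is the reading at time t.
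6. Assess the strain difference within each condition against variation between cultures, and repeat on a different day.

A condition in which neither strain lyses much tells him little. A gap confined to plain buffer, together with equal halos, would suggest a membrane-related change. One that survives Triton would point more toward the hydrolases or the wall. The derivative could be either faster or slower, and he should reverse the genetic change to confirm that it is responsible.

This pattern rests on a single strain family, with no established effect size, and the membrane explanation is still a hypothesis. Any claim about growing cultures would need its own test.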